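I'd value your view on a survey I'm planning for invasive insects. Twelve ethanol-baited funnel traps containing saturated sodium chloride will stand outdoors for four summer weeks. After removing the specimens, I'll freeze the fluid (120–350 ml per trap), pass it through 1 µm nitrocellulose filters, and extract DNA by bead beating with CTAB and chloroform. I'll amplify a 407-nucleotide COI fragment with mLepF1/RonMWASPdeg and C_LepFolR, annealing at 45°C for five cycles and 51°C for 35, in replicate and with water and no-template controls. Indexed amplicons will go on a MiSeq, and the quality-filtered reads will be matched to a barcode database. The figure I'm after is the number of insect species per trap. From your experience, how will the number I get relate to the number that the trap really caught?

My first expectation is that your count will track the real catch but usually fall somewhat short. Insects leave cells, scales and fragments in the fluid, so abundant, large or soft-bodied species should show up well, while a single small, hard beetle may shed too little. Primer mismatches and gaps in the database will lose a few more. Prey remains and stray DNA can add some species that were never caught.

Could microbes swamp all that? Four summer weeks is a long time, a 1 µm filter retains fungi and some bacteria, and annealing at 45°C is permissive. But saturated salt strongly suppresses most microbial growth, and these primers were designed for insect COI, with fresh insect material entering the fluid throughout. Some off-target reads are likely, but they won't be assigned to insects, so they only cost depth. Twelve traps on a MiSeq should give you, roughly, tens of thousands of reads or more per replicate. Even losing half would leave plenty for a catch of tens to a few hundred species. Microbes would have to take nearly all the reads to change the picture, and I see no reason to expect that in brine that stays concentrated.

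So the first reading holds. You should get a useful, generally conservative estimate of species per trap, with the misses concentrated among rare insects that shed little DNA.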